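A lake ecologist might reasonably expect BES, which blocks methanogenic microbes, either to lower methane production or to do nothing. In oxygenated water it can raise production, possibly by affecting photosynthetic bacteria. Forecasts based on a blocker's target can fail whenever something else in the system responds and alters the same quantity.

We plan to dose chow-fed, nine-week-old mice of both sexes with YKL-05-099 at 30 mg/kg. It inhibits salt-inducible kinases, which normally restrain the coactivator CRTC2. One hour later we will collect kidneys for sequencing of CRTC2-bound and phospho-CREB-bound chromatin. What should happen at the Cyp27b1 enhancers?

The target alone predicts more CRTC2 and little extra phospho-CREB. But the lake has other microbes, and the mouse has parathyroid glands. This drug can raise their hormone, PTH, which acts upstream, and probably through it increase phospho-CREB severalfold, about as much as injected PTH. The simple forecast may thus fall well short, with the excess wrongly assigned to kidney kinases. Experience elsewhere is mixed, so verify this locally.

1. Assay serum PTH and the repressing hormone FGF23 at 0.5, 1, 3, 6 and 24 hours, against vehicle.
2. Run the unrelated inhibitor SK-124 alongside, expecting CRTC2 recruitment without increased PTH or phospho-CREB.
3. If that holds, record only the effects common to both drugs as probably on-target.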